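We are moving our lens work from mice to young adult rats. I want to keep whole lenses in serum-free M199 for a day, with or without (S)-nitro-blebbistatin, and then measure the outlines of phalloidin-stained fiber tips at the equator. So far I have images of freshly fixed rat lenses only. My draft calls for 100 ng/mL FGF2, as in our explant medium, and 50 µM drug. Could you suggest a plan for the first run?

Start at 1 ng/mL FGF2 and 40 µM drug. Intact mouse lenses keep near-normal equatorial fibers for a day on that little FGF2. Even 5–25 ng/mL further suppresses basal protrusions and crowds the tips, so your explant dose would probably distort the outlines you want to measure. At 50 µM, nitro-blebbistatin makes mouse fibers look abnormal.

Neither starting dose is established for rats. Culture vehicle lenses at 0, 0.5, 1 and 5 ng/mL, and keep whichever best matches your fresh images. Then find the drug's toxic concentration in that medium and stay below it.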